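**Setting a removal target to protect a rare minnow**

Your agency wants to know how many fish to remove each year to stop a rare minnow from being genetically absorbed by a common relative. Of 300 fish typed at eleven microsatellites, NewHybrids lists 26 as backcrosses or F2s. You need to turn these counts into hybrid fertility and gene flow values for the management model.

**Check first:** Both values require that the hybrids exist. Chance sharing of allele lengths on small panels can make perhaps a tenth of pure fish appear hybrid, though this figure is thinly tested.

**Action:** Run simulated purebreds, generated from reference populations, through your unchanged analysis. If a fraction f is miscalled, expect 300 × f false hybrids. Require a count clearly above that, and calls that persist in Structure (K = 2) and across different sample sets. Seek confirmation with genome-wide SNPs. Until then, estimate neither fertility nor removals, because the species may already be isolated.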